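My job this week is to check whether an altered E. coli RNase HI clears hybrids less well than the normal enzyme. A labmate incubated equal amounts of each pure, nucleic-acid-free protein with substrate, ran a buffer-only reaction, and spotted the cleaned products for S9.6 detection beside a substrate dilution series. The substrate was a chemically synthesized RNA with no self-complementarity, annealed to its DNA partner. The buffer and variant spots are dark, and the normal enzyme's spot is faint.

A dark mutant spot makes me ask whether the antibody could be seeing double-stranded RNA. That happens with genomic preparations, where folded cellular RNA gets through the RNase A step and varies between strains. Those samples need RNase III, followed by a count of only the signal that RNase H removes.

Here, though, the only RNA is a synthetic strand that cannot pair with itself. Nothing in these tubes supplies an RNA duplex, so an RNase III digest would have nothing to remove. I can read the spots as remaining hybrid.

I will subtract local membrane background, use the dilution series to confirm that the exposure is within range, and convert each intensity to an approximate amount of substrate. Dividing by the buffer-only amount gives the fraction left. If independent reactions agree, I will report that the variant clears this substrate less effectively under these conditions. One endpoint on a blot supports that rough comparison, but it will not give me a rate constant.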